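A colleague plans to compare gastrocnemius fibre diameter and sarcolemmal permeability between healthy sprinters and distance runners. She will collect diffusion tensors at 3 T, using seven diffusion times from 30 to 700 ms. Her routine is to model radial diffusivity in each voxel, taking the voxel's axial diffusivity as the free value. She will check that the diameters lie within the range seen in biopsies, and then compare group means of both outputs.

The acquisition can stay, but the analysis rests on an untested input. In the random permeable barrier model, overstating free diffusivity (D0) depresses diameter and elevates permeability, and understating it does the converse. For simulated signals, being 0.3 µm²/ms over means diameters about 30 µm too small, and being that far under means about 100 µm too large. The biopsy check cannot validate the fit, because randomly chosen plausible parameters would pass too.

She should start with each athlete's region-averaged radial curve, fitting D0, the time scale τ and the density parameter ζ together, and taking diameter as 2√(D0·τ)/ζ. She can expect D0 around 0.9 of axial diffusivity averaged over times longer than 50 ms. Whether that reflects a high axial value or a low fitted one is unsettled.

For maps, she can use dictionary matching with D0 held at her fitted ratio times axial diffusivity. That reduces noise relative to free fits, without any established gain in accuracy. She must also bound τ, which otherwise drifts toward its upper limit. A range of 350–750 ms is workable, although it removes little of the diameter bias. As her scanner may behave differently, she should check both this range and the 0.9 against her cohort means, rather than scattered individual estimates, and try recalibrating if they conflict.

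The decisive addition is to rerun the regional fits with D0 at the full axial value, at her ratio and at a smaller one. High settings will narrow the group difference and low settings will widen it. Since sprinters and distance runners could have unequal errors, the ranking must also match that from the free fits.

The permeability comparison should go. With τ bounded, √(D0/(4τ)) would mostly compare axial diffusivities, and releasing τ leaves it poorly determined even at the true D0.

She should proceed with diameter alone, reporting the direction and its range of sizes if all fits concur, and an unresolved result if they don't.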